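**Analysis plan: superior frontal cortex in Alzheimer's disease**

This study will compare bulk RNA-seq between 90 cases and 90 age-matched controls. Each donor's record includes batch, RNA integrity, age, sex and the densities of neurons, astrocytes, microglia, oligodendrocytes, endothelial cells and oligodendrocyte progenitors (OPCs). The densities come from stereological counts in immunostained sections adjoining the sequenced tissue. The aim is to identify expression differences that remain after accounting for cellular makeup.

The conventional choice is to adjust for all six cell types, and we will do so. OPCs warrant exclusion when their abundance is inferred from BRETIGEA markers, which correlate poorly in bulk cortex and give estimates that depend on the genes selected. Our densities were counted under a microscope, so that weakness does not arise and there are no marker lists to resample.

We will regress each gene's normalized log expression on diagnosis, batch, RNA integrity, age, sex and the six densities, then report diagnosis effects with false discovery rate control.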